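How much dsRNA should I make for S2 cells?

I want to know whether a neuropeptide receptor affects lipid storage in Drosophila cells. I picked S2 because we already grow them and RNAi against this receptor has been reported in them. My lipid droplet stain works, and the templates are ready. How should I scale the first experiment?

Best answer: First find out whether S2 cells express the receptor. A reported knockdown doesn't establish that, and targeting an absent transcript gives nothing or an off-target effect.

Download untreated S2 samples from several unrelated RNA-seq studies, since these weren't selected for a result about your gene. Divide the receptor's value by the protein-coding total and multiply by 1,000,000. If it stays below roughly one part per million while modestly expressed genes are well detected, plan on another line. Make the dsRNA only after confirming clear expression in the stock you will use.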